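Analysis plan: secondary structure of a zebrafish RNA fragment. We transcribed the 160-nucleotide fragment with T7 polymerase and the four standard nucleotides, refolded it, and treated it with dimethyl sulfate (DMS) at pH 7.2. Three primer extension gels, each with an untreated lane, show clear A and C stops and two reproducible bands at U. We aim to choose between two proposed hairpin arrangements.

The usual approach builds folding restraints from A and C and masks G and U, which can hide evidence of modification. In RNA from cells, a reproducible DMS stop at U may mark pseudouridine. Such a band should stay in the reported profile and be tested by mapping with the carbodiimide CMCT before it is attributed to structure. Support for that link is limited and differs between laboratories, so anyone probing cellular RNA should check it on their own target.

Our fragment, however, was transcribed from the four standard nucleotides and never met a modifying enzyme. It contains no pseudouridine, so CMCT mapping is unnecessary and the usual analysis applies.

We will subtract the untreated signal, normalize each replicate, and average the A and C reactivities. These values will guide folding, with G and U entered as missing. The two U bands will remain visible in the gel figure as ordinary uridines whose local environment may favor reaction. We will prefer the arrangement that better places reactive A and C residues in unpaired regions.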